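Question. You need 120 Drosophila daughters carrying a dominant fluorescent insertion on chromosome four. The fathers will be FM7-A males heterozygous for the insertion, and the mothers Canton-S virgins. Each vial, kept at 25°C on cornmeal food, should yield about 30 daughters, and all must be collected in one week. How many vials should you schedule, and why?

Model answer. The calculation depends on a familiar laboratory stock being ordinary in a respect for which nobody selected it. Such stocks can harbour losses or rearrangements that spoil predictions. For example, a favourite group B Streptococcus strain lacks a DNA-methylating system common in its lineage, and so understates its relatives' expression of one gene.

Here an X balancer is assumed to leave chromosome four alone. That gives half marked daughters and eight vials, which will probably be too few.

FM7-A is actually an X;4 translocation, whose essential X tip and rDNA ride on an unmarked fourth. The fathers need that chromosome, so making them homozygous for the insertion is impossible. Daughters receiving the insertion normally miss it, have only one X tip, and may survive less well.

Their fraction is p = tv/(tv + 1 − t), where t is the insertion's share of balancer-bearing sperm and v their relative survival. Setting both to 0.5 gives one third, hence 360 daughters and twelve vials. However, v is rough, and t is unmeasured and could be much lower. I would run a pilot, score the sexes separately, and schedule 120/(30p) vials using the lower confidence limit of p.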